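Does the right mass mean the right molecule? Beer brewed from fungus-infected malt contains a compound that weighs exactly as much as coumaroylserotonin, a familiar plant product. It is actually an isomer, with an oxygen placed elsewhere, and recognising it takes a close look at the sample's own fragment ions.

Antibody fragments can mislead similarly. Two heavy chains may join into an inactive dimer about as large as the proper heavy–light pair. Heavy-chain resin captures both, so purification leaves the mixture looking pure. Each time, a shared measurement lets an unfamiliar molecule pass for a familiar one.

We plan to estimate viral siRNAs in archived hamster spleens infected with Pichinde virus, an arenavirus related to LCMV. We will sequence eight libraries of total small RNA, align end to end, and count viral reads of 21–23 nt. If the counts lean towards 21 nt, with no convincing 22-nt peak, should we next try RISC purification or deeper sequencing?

Either option still identifies molecules by size, so any other viral RNA of that size that reaches the library would go on swelling the estimate. There is a specific suspect. In LCMV infection, plentiful RNAs from viral 5′ ends carry a non-templated G and appear mostly Dicer-independent. They centre on 20 nt but spill into the siRNA range, and RISC purification keeps them as the resin keeps the dimer. Pichinde may yield similar fragments, which would be mistaken for dicing, but that needs checking. As with the beer, begin with what the sample contains.

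1. Remap 18–32-nt reads locally against complete termini, allowing three soft-clipped bases at most and counting them in read length.
2. Rank the commonest viral reads, noting position, strand and extra bases.
3. If terminal reads with an added G stand out, count the window with and without them. Otherwise, do not borrow this filter.
4. Leave the termini unmasked, since likely siRNAs cluster there in LCMV, and look again for a 22-nt peak on both strands.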